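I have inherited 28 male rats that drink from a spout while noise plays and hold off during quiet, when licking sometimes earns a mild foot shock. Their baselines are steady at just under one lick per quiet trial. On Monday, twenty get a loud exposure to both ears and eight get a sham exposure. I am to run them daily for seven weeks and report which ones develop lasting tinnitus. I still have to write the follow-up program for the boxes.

My first instinct is to disconnect the shockers, since punishing a rat for licking to its tinnitus might teach it to call that silence. But shock is what maintains the stopping. Without it, even my shams could pass their baseline limit in the first session, and I would be diagnosing extinction. Tinnitus-like licking can survive sparse punishment.

So all 28 stay on the final training program. Each keeps its own current, the lowest that breaks spout contact in one second. I will spare the first two seconds of quiet, punish at most half of quiet licks, and cap shocks at two per preceding frequency band and ten per session.

I will score licks per quiet trial by preceding band, taking the upper limit of four stable baseline sessions as the cutoff. Nearly every exposed rat may cross early, so "lasting" will mean at least one band consistently above it in weeks five through seven. The shams must stay within it, and licking during noise must hold steady. If a rat seems to recover, I cannot rule out relearning.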